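A control that moves the readout in the treatment's direction makes the treatment look weak. I have two examples from my reading.

In the fungus Cryptococcus, a gene can be put under a copper-sensitive switch that turns it down in mouse lung and leaves it on in brain. Brain seems a free control, but fungal numbers can fall there too, probably because the gene is overexpressed. Subtracting that loss understates the loss in lung.

Immune cells in collagen droplets should have no preferred direction when attractant is added equally inside and outside. Yet they can creep outward, possibly because collagen binds attractant and leaves a faint gradient. Subtracting this creep removes part of the real response. Both baselines already contain some of the change being sought.

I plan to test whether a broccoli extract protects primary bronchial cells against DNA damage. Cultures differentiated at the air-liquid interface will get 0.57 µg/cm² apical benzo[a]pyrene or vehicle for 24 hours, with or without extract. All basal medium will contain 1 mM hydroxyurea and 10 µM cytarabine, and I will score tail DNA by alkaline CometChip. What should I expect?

My baseline is a treatment too. The two inhibitors hold repair sites open as strand breaks, and breaks are what I score. The vehicle inserts therefore correspond to the brain and the uniform droplet. I should expect high controls and a narrow benzo[a]pyrene response, leaving so little for the extract to reduce that I could miss real protection.

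I can't simply switch baselines, because without inhibitors benzo[a]pyrene can look negative. I need a fact that neither example supplies: for unknown reasons, differentiated bronchial cultures are damaged by this standard pair, though monolayers tolerate it. I'll pilot 0, 0.125, 0.25, 0.5 and 1 mM hydroxyurea, at 100:1 with cytarabine, each with vehicle and benzo[a]pyrene. I want a clear response, no inhibitor cytotoxicity, and controls no higher than 20–30% tail DNA. I expect to settle on 0.25 mM and 2.5 µM before adding any extract.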